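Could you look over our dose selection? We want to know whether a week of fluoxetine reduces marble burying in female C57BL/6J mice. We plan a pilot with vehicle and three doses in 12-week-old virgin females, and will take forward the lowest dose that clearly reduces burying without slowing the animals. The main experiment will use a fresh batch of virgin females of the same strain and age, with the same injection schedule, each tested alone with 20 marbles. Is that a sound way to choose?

Yes. I would worry if the main experiment used nursing mothers. C57BL/6J dams bury almost nothing with their pups present, so they must be separated to show a decrease, and repeated low-dose citalopram reduces their burying during separation while having no detectable effect in females that have never had a litter. A pilot in virgins could therefore discard a dose that works in dams.

Both of your cohorts are virgins of one strain, however, so the pilot represents the animals you care about. Run it as planned and take the selected dose forward.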